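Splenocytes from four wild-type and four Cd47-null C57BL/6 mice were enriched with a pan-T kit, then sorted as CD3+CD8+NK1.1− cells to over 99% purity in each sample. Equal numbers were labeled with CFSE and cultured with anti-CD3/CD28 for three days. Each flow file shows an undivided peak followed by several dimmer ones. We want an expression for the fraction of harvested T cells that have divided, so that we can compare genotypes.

Count the live singlets dimmer than the unstimulated peak, D, and divide by all live singlets, N. Each division halves the dye in any cell, so D/N = (1 − f) × T + f × C, where f is the contaminant share and T and C are the divided fractions of T cells and contaminants.

The second term matters when negative selection alone leaves immature NK cells, which are more plentiful in CD47 knockouts. Sorting excluded them here, so f is essentially zero and D/N estimates T. Compare D/N between genotypes as usual, using one value per mouse.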